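To find bacteria that make antibiotics, microbiologists cover candidates with luminous test bacteria and watch for darkness. When the test bacteria are set in agar, a glowing ring can survive around a good producer, probably because greasy antibiotics travel badly through the gel. The producer is overlooked. Using broth makes such misses less common.

Any test that needs a substance to make a journey carries this risk: a failure to arrive looks just like a true negative.

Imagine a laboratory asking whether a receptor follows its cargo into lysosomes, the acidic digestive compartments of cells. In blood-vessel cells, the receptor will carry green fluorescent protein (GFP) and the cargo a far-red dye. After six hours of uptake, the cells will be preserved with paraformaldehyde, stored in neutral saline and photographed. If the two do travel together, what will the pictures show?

This test also contains a journey. Acid switches GFP off while sparing the dye, so the saline must neutralize the lysosome's interior, much as the antibiotic must reach the edge of the well. The obstacle would be a membrane instead of a gel, and whether acid really lingers after preservation is unsettled. Yet GFP can be invisible in lysosomes prepared this way and visible once detergent has opened them. The pictures may well show cargo alone, inviting the mistaken story that the receptor went back to the surface or was digested.

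Neither story should be told until the membranes have been made permeable at neutral pH. The laboratory should mark lysosomes with fixable dextran, a tracer that stays put, and preserve two sets of dishes. One gets the detergent saponin, at 0.25 mg/mL in neutral buffered saline for 20 minutes, and both are photographed at the same settings. Green emerging in the marked compartments means that the tag arrived. Continued darkness calls for a receptor antibody and inhibitors of lysosomal digestion.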